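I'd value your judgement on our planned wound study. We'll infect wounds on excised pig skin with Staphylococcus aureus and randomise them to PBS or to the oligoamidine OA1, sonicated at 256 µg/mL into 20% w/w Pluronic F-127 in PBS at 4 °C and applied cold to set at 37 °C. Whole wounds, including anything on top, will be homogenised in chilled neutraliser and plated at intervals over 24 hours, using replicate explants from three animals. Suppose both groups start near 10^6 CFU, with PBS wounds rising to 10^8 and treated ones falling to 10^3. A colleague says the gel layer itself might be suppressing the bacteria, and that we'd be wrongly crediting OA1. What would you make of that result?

The comparison with PBS changes two things, OA1 and its carrier, so the question is how much the gel could contribute. A 20% F-127 layer might restrict oxygen or reduce adhesion, and thereby slow growth. However, F-127 is a non-ionic polymer with little bactericidal activity, and S. aureus grows without oxygen. Even complete growth arrest would leave about 10^6 CFU. Reaching 10^3 requires a thousandfold loss of the starting population, far beyond what this gel plausibly causes. Nor could it simply carry bacteria away, because everything on the wound is homogenised, and chilling and dilution liquefy the gel and release trapped cells.

Killing by residual OA1 after sampling could also exaggerate the effect. Dilution into chilled neutraliser makes a thousandfold artefact unlikely, and recovery of a small inoculum spiked into treated homogenate would confirm that neutralisation works.

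The result would therefore show that the OA1 gel kills S. aureus in these explants, giving about three logs below the starting burden and five below PBS, with OA1 by far the likeliest cause. A gel-only arm would measure any modest carrier share of the five-log gap, but is unlikely to change that conclusion.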